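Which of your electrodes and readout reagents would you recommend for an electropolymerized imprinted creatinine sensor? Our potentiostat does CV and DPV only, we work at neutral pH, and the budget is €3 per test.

I'd choose disposable screen-printed carbon electrodes with a 3–4 mm working area and an Ag/AgCl reference. For readout, use 5 mM each of potassium ferricyanide and ferrocyanide in pH 7.4 phosphate buffer with 0.1 M KCl. Creatinine is essentially electroinactive here, so you measure suppression of the marker's DPV peak.

Allow roughly €1–2.50 per electrode in bulk and a few cents for reagents, but confirm against a current quote. A non-imprinted control with every test could exceed €3, so run controls per batch.

The alternatives worth considering are:

- Reusable 3 mm glassy carbon is cheaper over a long development project, but needs polishing and separate reference and counter electrodes.
- Screen-printed gold suits thiol-anchored films, but usually exceeds your budget.
- Ferrocenemethanol at 1 mM can help if a negatively charged film fully excludes ferricyanide even after extraction. Check that its peak drops with creatinine before switching, since a thin extracted film may hinder it too little to register binding.

As a starting recipe, use 5 mM o-phenylenediamine and 1 mM creatinine, cycling 15 times from 0 to 0.8 V at 50 mV/s. Wash in water or dilute acid until the baseline stabilizes, since strong solvents can damage printed inks. Incubate for 10 minutes, rinse, and run DPV from −0.2 to 0.6 V with 50 mV pulses.

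Buy electrodes from one lot and normalize each to its own blank, which removes much of the scatter.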